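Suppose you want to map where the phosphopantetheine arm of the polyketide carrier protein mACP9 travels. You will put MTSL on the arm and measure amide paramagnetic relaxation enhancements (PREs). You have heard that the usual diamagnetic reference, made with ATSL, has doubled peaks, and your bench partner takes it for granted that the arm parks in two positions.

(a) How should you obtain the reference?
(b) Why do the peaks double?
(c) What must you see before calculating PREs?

(a) Reduce the MTSL sample itself with ascorbate, which gives single peaks near the holo positions. With free label removed and all paramagnetic data collected, add a fivefold molar excess of ascorbic acid from a 200 mM stock and leave it for two hours at 25 °C. DTT and TCEP would detach the label.

(b) ATSL's acetylated head group is responsible, as the disulfide linkage alone causes no doubling. Several amides, including those with the strongest PREs, give pairs in which neither peak matches apo or holo protein, although mass spectrometry shows one species. Your partner's two docked conformations are a good hypothesis, and the loaded arm is indeed less mobile. That falls short of proof, since slow exchange between two isomers of the label would also give pairs.

(c) The bleached peaks must have returned and stopped growing. Recheck the pH, then overlay the HSQC on that of probe-free holo protein at the same pH and temperature. If the peaks are single, at full strength and barely shifted, calculate your PREs against the reduced sample.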